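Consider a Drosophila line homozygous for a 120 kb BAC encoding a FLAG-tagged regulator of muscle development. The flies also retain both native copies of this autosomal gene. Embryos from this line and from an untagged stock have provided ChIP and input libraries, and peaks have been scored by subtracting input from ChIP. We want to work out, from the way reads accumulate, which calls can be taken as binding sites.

First withhold all calls in the genomic interval the BAC came from. The reason follows from counting templates.

Let background coverage at a position be a in ChIP and b in input. Transgene reads map to the source locus, so four copies instead of two multiply both by c = 2. The score becomes

ca − cb = c(a − b).

A genome-wide threshold T is now passed whenever a − b exceeds T/2, throughout all 120 kb. The untagged stock has c = 1, so it may show no peak to cancel the call. Each tagged replicate has c = 2, so replication repeats the error. Ratios cancel c on paper and are preferable, but this explanation and that remedy remain untested.

Check your own count against N × L/G, for N peaks, clone length L and mappable genome size G, and against neighboring 120 kb windows.

Because height depends on c, reinstatement needs evidence that does not. Build a motif from outside peaks, and readmit only distinct summits with strong matches that are uncommon in random windows of the interval. Assign genes afterward.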